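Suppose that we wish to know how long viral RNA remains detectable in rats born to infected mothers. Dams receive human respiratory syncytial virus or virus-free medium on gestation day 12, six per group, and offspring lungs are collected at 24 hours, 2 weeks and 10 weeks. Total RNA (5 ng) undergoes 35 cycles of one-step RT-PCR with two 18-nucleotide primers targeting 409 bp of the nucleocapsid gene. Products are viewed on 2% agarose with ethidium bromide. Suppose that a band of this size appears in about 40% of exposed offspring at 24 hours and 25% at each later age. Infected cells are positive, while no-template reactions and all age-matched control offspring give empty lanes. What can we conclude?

The first thing to consider is whether the band could be something other than viral RNA. Two 18-mers run for 35 cycles can misprime on rat nucleic acid, and a gel reports only size. However, age-matched control lungs contain essentially the same sequences and give empty lanes at every age. A host product would therefore have to appear only after maternal infection, persist for ten weeks and happen to run at about 409 bp. That is an unlikely combination, and sequencing a few bands would readily confirm their identity.

Carryover from the infected-cell control or earlier PCR products is also possible. To explain your result, though, it would have to reach a quarter or more of the exposed samples while missing every control pup and no-template reaction. Provided the groups were processed together, that is implausible too.

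You can reasonably conclude that RSV nucleocapsid RNA is detectable in the lungs of some offspring of infected dams for at least ten weeks after birth. Its presence at 24 hours supports transfer before or around delivery. You have not found when it disappears, which would require later collections. Because each age uses different animals from only six exposed litters, the fall from 40% to 25% does not establish a clearance rate, and with 5 ng of input these percentages may miss weakly positive lungs. The result shows persistence of viral RNA, while showing replicating or infectious virus would require a separate assay.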